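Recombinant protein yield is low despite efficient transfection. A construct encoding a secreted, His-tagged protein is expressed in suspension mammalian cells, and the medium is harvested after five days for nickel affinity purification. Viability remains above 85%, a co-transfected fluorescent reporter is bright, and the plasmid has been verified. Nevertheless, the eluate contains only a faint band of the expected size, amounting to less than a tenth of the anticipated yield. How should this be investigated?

First establish whether the protein is lost during purification or never reaches the medium. Run a western blot of the cells, harvested medium, flow-through, wash, eluate and a little boiled resin, loading equivalent proportions where possible. Include a His-tagged positive control and, ideally, use an antibody against the protein as well as the tag. The reporter only shows that transfection worked.

Protein in the flow-through indicates poor capture, which is the first suspect if medium was loaded directly, because many serum-free media contain components that strip nickel or compete for binding. Dialyse or diafilter into 20 mM phosphate and 300 mM NaCl at pH 7.5 to 8, or use a resistant resin such as Ni Sepharose excel. Bind without imidazole, wash with 10 to 20 mM and elute with 250 to 500 mM. Comparing untreated and exchanged medium on a 10 mL scale tests this quickly, and any saved flow-through can be repurified. If binding occurs only after denaturation, the tag is buried and needs a linker or relocation.

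Protein mainly in the cells suggests a folding or secretion problem. Try lowering the temperature to 32°C the day after transfection, reducing the amount of expression plasmid, or substituting an immunoglobulin signal peptide. Check the domain boundaries and whether a partner subunit is required. An N-terminal tag must also follow the signal peptide cleavage site.

If little is present anywhere, or fragments appear, sample on days two to five. An early peak suggests degradation and calls for an earlier harvest, while consistently low levels favour codon optimisation or a stronger vector. A well-secreted control construct will show whether the culture system is at fault.

Finally, protein in the wash calls for less imidazole, whereas protein left on the resin needs stronger elution or a buffer that prevents aggregation. If these changes fail, a cleavable Fc fusion often improves secretion and allows protein A capture directly from medium.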